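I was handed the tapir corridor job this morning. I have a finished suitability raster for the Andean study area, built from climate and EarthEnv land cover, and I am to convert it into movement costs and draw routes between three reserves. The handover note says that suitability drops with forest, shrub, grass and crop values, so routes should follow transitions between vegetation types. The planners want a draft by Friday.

Normally I would invert suitability to get costs, but that could route tapirs through whatever is worst mapped. These scores mix cover with agreement among source maps, so disagreement can mimic avoidance of everything.

First I'll map each pixel's highest class score, counting unmodelled land classes and excluding open water. I'll lay that beside suitability and compare tapir records with background points. If suitable ground has unusually low maxima, I can't call it transitional habitat, and the routes stay provisional until field data or independent, finer imagery show what is there.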